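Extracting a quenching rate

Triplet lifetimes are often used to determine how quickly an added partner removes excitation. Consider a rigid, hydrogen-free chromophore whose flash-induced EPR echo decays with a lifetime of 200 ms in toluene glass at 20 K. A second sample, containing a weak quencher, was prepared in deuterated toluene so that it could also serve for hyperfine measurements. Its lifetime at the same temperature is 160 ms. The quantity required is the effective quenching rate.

The subtraction k_q = 1/τ − 1/τ₀ requires an unquenched lifetime τ₀ from the same matrix. Inserting the available numbers gives 1.25 s⁻¹, but the solvent itself can contribute about that much to triplet decay. Deuteration can reduce this contribution even when the chromophore contains no hydrogen, lengthening so slow a decay by roughly a third. If τ₀ were 270 ms, k_q would be about 2.5 s⁻¹, twice the apparent value.

The size of this shift is too poorly established to serve as a correction, so use it only to plan a new reference measurement. Prepare the chromophore alone in the deuterated solvent, with identical degassing and freezing. Flash at about 0.4 Hz and record the echo at delays extending to at least 1.4 s. Separate the initial polarization loss from the slow absorptive decay, which yields τ₀ if spin–lattice relaxation is much faster. Verify that halving the flash rate alters neither the lifetime nor the signal per shot. Only then calculate k_q, reporting the isotopic composition of the glass with it.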